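When a conventional water-heated MRI cradle holds an anesthetized mouse at normal rectal temperature, the interface between belly and floor can reach about 45 °C or more over the heating pipes, while the back stays near 35 °C. The rectal probe misses this hot spot, so the animal appears properly warmed.

**Why does it happen?**

The likely cause is that the floor must replace the body's net heat loss through a small patch of skin.

**Does it affect pain experiments?**

It may. Practical experience is that heat nociceptors in hairless paw skin start firing around 40–42 °C, and that persistent heat can mask brief painful stimuli elsewhere. However, an interface probe may mainly read the floor, while fur and blood flow keep the skin cooler.

**How should I warm the mouse?**

For pain or thermosensory imaging, suspend it on a grid in a chamber with separately heated floor and shell, with air at 36.0 °C. Hold rectal, back and belly readings at 36.3 ± 0.5 °C. This removes the hot spot and keeps trunk skin near awake temperatures. It requires a custom chamber and two water baths, and the scalp stays slightly cool even with a heated head coil.

**How do I check an existing cradle?**

Check any cradle whose water runs above about 38 °C. Calibrate thin fiber-optic probes inside the magnet, where they can read several degrees low. With rectal temperature stable, measure several belly–floor sites directly over the pipes in a few mice. If any reaches about 40 °C, switch to the chamber. If all stay within 2 °C of rectal temperature, keep the cradle. In between, warm the surroundings, cool the water and remeasure. This detects hot contact, but not its cause or the temperature within the skin.

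**Should I doubt earlier results?**

Report a hot or unmeasured interface as a possible confound. Its effect on pain responses is not established.

**When is floor heating enough?**

The hot spot is established for isoflurane-anesthetized mice in water-heated MRI cradles, and its size depends strongly on the setup. A CryoProbe cradle with a heated coil shield reaches about 40 °C, which is milder but still above normal. Other warming arrangements need their own check. Keep floor heating if water at or below about 38 °C maintains rectal temperature, or if your cradle passes the check, although the back may stay cool. Otherwise, use the chamber.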